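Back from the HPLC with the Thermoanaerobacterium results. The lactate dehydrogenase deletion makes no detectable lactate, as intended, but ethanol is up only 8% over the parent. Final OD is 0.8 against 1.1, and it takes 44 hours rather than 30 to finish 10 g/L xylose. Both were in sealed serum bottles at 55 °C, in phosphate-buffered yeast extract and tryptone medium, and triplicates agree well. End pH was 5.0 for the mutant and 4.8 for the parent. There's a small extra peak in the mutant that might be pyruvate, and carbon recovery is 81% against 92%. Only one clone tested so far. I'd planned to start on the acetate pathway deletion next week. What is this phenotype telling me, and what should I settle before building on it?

My best bet is a redox bottleneck. Lactate was an outlet for NADH, and the ethanol pathway isn't taking up the slack. Hydrogen accumulating in sealed bottles makes electron disposal harder, so growth slows and pyruvate spills out. Deleting the acetate pathway also removes an ATP source and could worsen the overflow, although that double deletion has worked in T. saccharolyticum.

Build the construct next week, but settle these before transforming:

1. Check that the phenotype belongs to the deletion. Test two or three independent clones and sequence across the locus. If they disagree, suspect a secondary mutation. If you can't get more, restore ldh or sequence the genome alongside the parent's.

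2. Find the missing carbon. Spike a sample with pyruvate and confirm with an enzymatic assay. The extra 11 point gap would need roughly 1.3 g/L, so a small peak may explain only part. Check that pyruvate resolves from xylose, look for formate, and account for biomass and CO₂. Include cultures without xylose to correct for products from the yeast extract and tryptone.

3. Test hydrogen inhibition. Compare both strains at about 10% and 50% bottle fill, measuring hydrogen if possible. Faster growth, more acetate and less pyruvate with more headspace would support it. No change points towards limited capacity between pyruvate and ethanol.

4. Take pH out of the comparison. The mutant ends less acidic, so acid is unlikely to explain its defect, but both strains may be limited. Add 50 to 100 mM MES at about pH 6.2, and compare yields per xylose consumed over a time course.

5. Check iron, if you add none. The route from pyruvate to ethanol relies on iron enzymes, and yeast extract and tryptone may supply too little even when the sugar gets finished. Try both strains with and without 20 µM iron(II) (5.6 mg/L ferrous sulfate heptahydrate). If growth or ethanol yield improves, keep that level fixed in all strain comparisons.

One bottle experiment can cover most of this in a week. If the clones agree and the carbon is accounted for, go ahead. If growth stays poor, run 10 to 20 serial transfers, reisolate, and build on a faster clone with good ethanol yield. Freeze the unadapted strain first, and sequence adhE in the adapted one, since changes in its cofactor preference can relieve this bottleneck.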